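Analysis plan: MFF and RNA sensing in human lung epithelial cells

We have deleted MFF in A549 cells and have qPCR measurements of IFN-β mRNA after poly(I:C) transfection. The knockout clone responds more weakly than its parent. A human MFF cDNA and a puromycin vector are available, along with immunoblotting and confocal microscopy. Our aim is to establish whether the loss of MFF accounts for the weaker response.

The primary test will be transient re-expression, validated by phosphorylation state. In a drug-selected line, wild-type Mff can become excessively phosphorylated at its AMPK site. That form favors fission, whereas the unphosphorylated form supports MAVS signaling. A line could therefore have abundant protein and divided mitochondria while IFN-β stays near the knockout level. The evidence is limited to mouse fibroblasts, so we will check phosphorylation directly in A549 cells.

1. We will clone full-length, N-terminally FLAG-tagged MFF into pcDNA3.1 and locate the equivalent of mouse serine 146 by alignment, because numbering varies between isoforms.
2. We will lipofect knockout cells without selection, starting at 1.25 µg per well of a six-well plate. Parental and knockout controls will receive equal amounts of empty vector. Every group will include unstimulated wells, since plasmid DNA can induce interferon.
3. We will allow about 24 hours for expression, adjusting this with a pilot blot for total and phosphorylated MFF. Cultures will stay well fed to avoid activating AMPK.
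4. We will transfect 1 µg/mL low-molecular-weight poly(I:C) and measure IFN-β mRNA at about eight hours. Later, the declining parental response could conceal the defect.
5. We will divide phosphorylated by total MFF signal and compare this ratio with the parental value. Two-hour treatments with 2 mM AICAR and 20 µM compound C will supply high and low references, provided the blot confirms that they work in these cells.
6. We will call it rescue if IFN-β exceeds the empty-vector knockout and mitochondrial MAVS staining changes from diffuse to punctate. Failure with excessive phosphorylation will be classed as inconclusive about MFF's role.

Any stable work will use the non-phosphorylatable S146A equivalent, alongside wild type, phosphomimetic S146D and empty vector. The alanine mutant largely escapes AMPK control, so it will not be used to model normal metabolic regulation.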